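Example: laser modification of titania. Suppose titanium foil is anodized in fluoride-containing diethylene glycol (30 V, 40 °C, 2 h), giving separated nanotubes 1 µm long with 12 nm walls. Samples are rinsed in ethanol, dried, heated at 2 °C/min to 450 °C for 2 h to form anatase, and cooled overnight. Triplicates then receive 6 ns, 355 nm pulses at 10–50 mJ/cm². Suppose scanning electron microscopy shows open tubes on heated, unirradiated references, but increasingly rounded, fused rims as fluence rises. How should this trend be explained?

The first thing to check is whether the pulses supply enough heat. Photons at 355 nm carry 3.5 eV, above anatase's band gap of about 3.2 eV, so the oxide absorbs them directly. Heat travels only roughly 100 nm in 6 ns, enough to cross a 12 nm wall but far short of the foil 1 µm below.

Taking rough values of 100–200 nm for the heated depth and one-third for the solid fraction, 10 mJ/cm² supplies up to about 1.5–3 kJ per cubic centimetre of oxide, and 50 mJ/cm² supplies about 8–15 kJ. Reaching the melting point near 1,850 °C takes roughly 6 kJ, and melting takes about 3 kJ more. Your range therefore plausibly spans the onset of tip melting, although reflection and deeper penetration would raise the threshold. Surface tension can reshape such thin molten walls in roughly a nanosecond, before they cool over tens of nanoseconds or longer.

The furnace treatment could also sinter the rims, but the heated references remain open, and their shared treatment cannot explain a trend with fluence. Ablation is an unlikely main cause, because vaporisation requires several times more energy than melting and would tend to remove or roughen the rims.

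I would explain the trend as local photothermal melting and resolidification of the tube tops. Lower fluences round the rims through surface softening and incipient melting, while higher fluences produce more melt, which bridges neighbouring tubes and narrows their mouths. The deeper portions should remain largely tubular.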